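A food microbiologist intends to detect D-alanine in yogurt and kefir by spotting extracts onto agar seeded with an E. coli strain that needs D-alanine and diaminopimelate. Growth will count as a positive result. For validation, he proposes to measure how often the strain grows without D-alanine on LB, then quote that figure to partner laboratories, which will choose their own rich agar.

Measure the background on brain-heart infusion agar with sucrose and magnesium as well as on LB. Some strains like this produce around tenfold more D-alanine-independent colonies there, so an LB figure could lead partners to mistake background for signal. Plate washed cells on each agar with diaminopimelate, with and without D-alanine. Divide the count without D-alanine by the count with it, correcting for dilution, and confirm colonies by restreaking under the same selection. He should report both frequencies, validate against the higher confirmed one, and require blanks on each partner's own agar.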